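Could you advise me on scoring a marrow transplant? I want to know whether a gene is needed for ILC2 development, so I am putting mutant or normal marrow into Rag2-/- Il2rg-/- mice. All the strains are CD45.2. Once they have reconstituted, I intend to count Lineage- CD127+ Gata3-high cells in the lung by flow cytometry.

Those markers can also pick up the recipient's own cells. Rag2-/- Il2rg-/- lungs may hold a few immature ILC-like cells with high Gata3, and a shared CD45 allele lets them pass as graft output, even when the mutant makes nothing. They lack ST2 and CD25, so demand both markers as well. Some labs see no such population, so check yours by staining untransplanted hosts, conditioned like the rest. Credit the mutant with ILC2s only when double-positive counts clearly exceed those controls, using a gate that normal marrow fills and untransplanted hosts leave essentially empty.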